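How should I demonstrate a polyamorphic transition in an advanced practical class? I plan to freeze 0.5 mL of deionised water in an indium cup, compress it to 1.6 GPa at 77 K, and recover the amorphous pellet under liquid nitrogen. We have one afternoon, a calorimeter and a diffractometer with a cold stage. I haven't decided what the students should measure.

Whenever a compressed glass expands on warming, ask whether it has changed form or just eased out of its compression. Salty aqueous glasses can apparently do the latter with much the same heat release and halo shift as water, probably because the solute-rich material loosens at a similar temperature. Findings vary between labs, so anyone using solutions should check for two distinct glass transitions and follow the halo through the change.

That mimicry requires enough solute to govern the glass, and your cup holds only water. The standard demonstration will do.

Split the pellet under liquid nitrogen. Have the students scan one chip to see the exotherm. With another, record a cold diffraction pattern, warm just past the transformation without crystallizing it, cool, and record again. They can label the two halos high-density and low-density amorphous ice.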